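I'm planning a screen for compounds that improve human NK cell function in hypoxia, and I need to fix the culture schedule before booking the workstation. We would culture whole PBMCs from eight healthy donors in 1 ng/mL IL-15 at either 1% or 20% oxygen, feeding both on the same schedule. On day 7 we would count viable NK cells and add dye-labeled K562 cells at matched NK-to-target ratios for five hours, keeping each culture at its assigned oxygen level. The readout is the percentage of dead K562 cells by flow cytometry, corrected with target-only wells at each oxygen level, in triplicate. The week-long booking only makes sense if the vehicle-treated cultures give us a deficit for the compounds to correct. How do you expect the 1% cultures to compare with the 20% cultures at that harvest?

Seven days is long enough for killing to depend on what the NK cells have made in culture. Fresh cells carry stored perforin and granzymes, so a few hours of hypoxia can leave them largely effective. Over a week, they need IL-15 to sustain the growth and protein synthesis that maintain those stores. At 1% oxygen, restricted respiration and reduced mTOR signaling should weaken that response.

A deficit also requires the 20% cultures to remain good killers, and 1 ng/mL is a modest dose of IL-15. It is generally enough to support NK survival and some activation, however, particularly with regular feeding and with monocytes present to help present it. I would not expect both arms to fade to the floor. The modest dose also makes it less likely that strong stimulation will override the effect of hypoxia.

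The 1% cultures will probably yield fewer NK cells, but matching viable NK cells to targets keeps that from masquerading as poor killing. It could narrow the gap, since you will be testing the survivors, though staying alive takes less than staying fully armed. Recovery on reoxygenation is not a serious concern because the assay stays at the assigned oxygen level, and your target-only wells account for any direct effect of oxygen on K562 death. Hypoxia might also act through the other PBMCs or make the targets harder to kill. That would affect how you later explain a hit, but it would still give you a deficit to correct.

I expect the 1% cultures to kill a clearly smaller percentage of K562 cells at the same NK-to-target ratio, with fewer NK cells recovered as well. I am fairly confident of the direction and much less sure of the size, which will vary among donors. Having each of the eight donors in both conditions should let you see it through that variation. Go ahead and book the week with the schedule as written.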